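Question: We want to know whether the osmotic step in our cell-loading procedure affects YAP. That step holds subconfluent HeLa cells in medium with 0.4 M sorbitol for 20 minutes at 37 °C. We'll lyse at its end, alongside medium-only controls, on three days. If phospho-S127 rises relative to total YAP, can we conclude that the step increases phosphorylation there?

Best answer: With a strong stimulus, ask whether it is standing in for a weaker one, since different intensities can engage opposing pathways. Sorbitol at 0.2 M or more raises YAP phosphorylation, whereas 0.1 M can lower it through OXSR1 and induce target genes. Standard doses can therefore misrepresent regenerating mouse colon, whose rise equals about 0.1 M. Results differ between labs, so anyone modelling that tissue should check their own dose response.

That error requires a gap between the exposure tested and the exposure of interest. You have none, because you are sampling the procedure itself. Keep 0.4 M for 20 minutes and compare each day's ratio with its control. A consistent increase would show that your step raises S127 phosphorylation.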